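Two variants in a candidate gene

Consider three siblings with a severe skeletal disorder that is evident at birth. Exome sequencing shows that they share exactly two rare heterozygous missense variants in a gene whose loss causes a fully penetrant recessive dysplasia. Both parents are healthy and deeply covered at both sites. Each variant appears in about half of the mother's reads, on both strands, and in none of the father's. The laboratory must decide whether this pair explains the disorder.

The customary test accepts a pair only if each parent supplies one variant, and its weakness is that it treats an absent call as an absent allele. That matters when siblings share a variant reported in neither parent. A carrier may then have been overlooked, most readily in low-complexity sequence, and the pair should be retained while the parental alignments are inspected.

In this family, both variants are plainly present in the mother's reads, and the father's deep coverage shows neither. The origin of each allele is thus known from direct evidence, and the customary test can be trusted.

Apply it and reject the pair. The children received both variants on one maternal chromosome, so the variants lie in cis and say nothing against the paternal copy. The mother's good health agrees with this reading, since she has the same two variants and the disease is fully penetrant. Record that the pair does not account for the disorder, and continue the routine analysis of other genes, homozygous variants and deletions.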